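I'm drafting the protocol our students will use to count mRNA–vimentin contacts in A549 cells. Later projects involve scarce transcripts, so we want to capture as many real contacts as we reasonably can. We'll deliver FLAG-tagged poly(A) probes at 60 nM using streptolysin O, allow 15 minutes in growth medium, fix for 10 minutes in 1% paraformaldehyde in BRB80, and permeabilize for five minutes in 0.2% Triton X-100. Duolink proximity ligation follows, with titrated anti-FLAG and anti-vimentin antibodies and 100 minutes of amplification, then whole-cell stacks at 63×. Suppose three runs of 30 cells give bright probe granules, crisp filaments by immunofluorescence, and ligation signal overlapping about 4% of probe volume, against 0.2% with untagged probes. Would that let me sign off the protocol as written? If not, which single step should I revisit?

A signal twenty times that of untagged probes argues against antibody or ligation background as the main source, particularly with titrated antibodies. Bright granules indicate successful delivery, and whole-cell stacks avoid sampling only one plane. Longer amplification would mostly enlarge existing products, increasing overlap without revealing more contacts. None of those steps is the obvious one to change.

The untagged control, however, lacks the epitope needed to generate any true signal. It measures false positives and says nothing about contacts missed. Both samples undergo the same fixation, so a procedure that loses most contacts could still give an excellent ratio and agree across three runs. Nor is 4% a detection efficiency, since the true fraction in contact is unknown.

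Fixation is the step most able to impose such a hidden limit. BRB80 is designed to preserve microtubules and offers no particular advantage for vimentin. Ten minutes in 1% paraformaldehyde is light crosslinking, so loosely attached RNA could be lost or displaced during Triton treatment and the long warm incubations. Aldehyde could also mask some vimentin epitopes. Crisp filaments exclude neither risk, because vimentin resists extraction and looks continuous even when only some epitopes are labelled, whereas ligation needs an accessible epitope right beside the probe. Bright granules likewise show only the RNA that remains.

The protocol should not be signed off until fixation has been compared directly. Run the current condition beside cold methanol and 4% paraformaldehyde in PBS, each with its own untagged control. Choose the condition giving the most ligation puncta per cell above background while retaining probe signal and filament structure, keeping the present one if neither improves on it. Confidence is high that the existing results cannot establish sensitivity, and moderate that another fixative will increase it.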